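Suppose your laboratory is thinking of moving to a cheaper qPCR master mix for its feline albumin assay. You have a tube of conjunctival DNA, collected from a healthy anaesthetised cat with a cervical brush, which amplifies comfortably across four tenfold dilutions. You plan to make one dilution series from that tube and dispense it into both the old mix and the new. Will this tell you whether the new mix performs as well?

Some of you will want to object to the brush, so let us recall when that objection has force. If you are collecting from healthy, anaesthetised cats and need all the host DNA you can get, a small FLOQSwab beats a cervical brush by about 2.5 cycles on average. And if you fed one mix swab extracts and the other brush extracts, you could mistake a sampling difference for a reagent difference.

Now look at where our template comes from. It is one tube. Whatever the brush recovered, both mixes receive the same amount, and there is enough to cover the dilution series. The device cannot favour either mix.

So carry out the ordinary comparison. Run each dilution in triplicate in both mixes, with no-template controls. Plot Ct against log10 of the input, and calculate efficiency as 10^(−1/slope) − 1. Look for roughly 90 to 110 per cent, a straight line, tight replicates and clean blanks. Use the extract you have, and buy the cheaper mix if it matches the old one on those counts.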